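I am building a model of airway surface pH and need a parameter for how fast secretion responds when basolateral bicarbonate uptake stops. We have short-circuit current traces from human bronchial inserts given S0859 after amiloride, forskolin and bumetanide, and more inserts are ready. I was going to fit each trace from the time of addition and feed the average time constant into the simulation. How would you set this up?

Your model would inherit an error, because S0859 briefly raises current too, possibly through calcium-activated chloride channels. Evidence is sparse, so time this rise in matched inserts under CFTRinh-172, then fit I(t) = plateau + A·exp(−t/τ) after it passes. Alternatively, suppress it with CaCCinh-A01, verifying that the rise disappears and CFTR current does not shrink. Subtract the baseline-corrected control only if it returns to baseline, as some preparations show real inhibition without CFTR. Even then, τ includes drug access. If the rise masks most of the fall, use only plateau inhibition.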